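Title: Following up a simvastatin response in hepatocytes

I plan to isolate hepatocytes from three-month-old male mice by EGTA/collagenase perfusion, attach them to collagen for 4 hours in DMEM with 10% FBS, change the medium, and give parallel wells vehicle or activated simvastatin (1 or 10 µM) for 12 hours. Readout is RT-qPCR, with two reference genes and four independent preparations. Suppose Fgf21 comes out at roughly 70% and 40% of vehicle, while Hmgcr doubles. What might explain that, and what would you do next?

My first thought is that freshly isolated hepatocytes drift, and Fgf21 may fall considerably just through time in culture. But the vehicle wells come from the same preparation and age for the same 12 hours, so that shared decline is already in the denominator. It cannot by itself produce 70% and 40% at increasing doses. It would matter if expression sank to the detection limit, which the raw Ct values would show.

I also wonder about toxicity at 10 µM. Twelve hours is short, though, and Fgf21 already falls at 1 µM. Doubled Hmgcr suggests cells mounting the expected SREBP-2 response, and cellular stress often raises Fgf21. With steady reference genes and normal viability, I would set that aside.

So I read this as real, dose-dependent lowering of Fgf21 mRNA by a direct action on hepatocytes, most likely through HMG-CoA reductase inhibition. Either sterol depletion with SREBP-2 activation or reduced protein prenylation could be responsible. Next I would add mevalonate, at roughly 0.2–1 mM, with and without simvastatin, expecting both transcripts to return towards vehicle levels. I would then compare cholesterol with geranylgeranyl pyrophosphate add-back to separate the branches. If sterols rescue Fgf21, I would test whether Srebf2 knockdown prevents the fall, and measure Fgf21 pre-mRNA to distinguish reduced transcription from faster decay.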